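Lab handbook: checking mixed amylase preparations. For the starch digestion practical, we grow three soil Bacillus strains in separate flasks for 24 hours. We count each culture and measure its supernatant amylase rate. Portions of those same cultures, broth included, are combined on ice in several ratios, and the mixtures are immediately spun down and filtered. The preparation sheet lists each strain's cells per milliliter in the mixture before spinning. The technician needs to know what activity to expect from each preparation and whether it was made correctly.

Multiply each strain's activity per cell by its density in the mixture, and add the products. This would be risky for strains grown together, since enzyme accumulation can plateau and a population that grows to a different size need not make proportionally more or less. Here, the strains meet only after harvest. Pipetting half as many cells also transfers half as much finished enzyme, so the proportion holds.

1. Record each source culture's activity as a blank-corrected initial rate per milliliter. Rates can be added, whereas percentages of starch digested run into a ceiling as the substrate disappears.

2. Divide that rate by the source culture's cells per milliliter to obtain its activity per cell, a. Use the flask that actually went into the mixture, because another batch may have a different ratio of enzyme to cells.

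3. Check each listed density as n = source density × volume added ÷ total mixture volume. This accounts for dilution by the other cultures and any buffer.

4. Calculate the expected activity as a₁n₁ + a₂n₂ + a₃n₃. This equals the sum of the source rates weighted by their volume fractions, which provides a quick arithmetic check. Three equal portions should give the mean of the three rates.

5. Assay the filtrate promptly in triplicate, beside the source supernatants, with the same buffer, temperature and starch. Dilute any sample outside the assay's linear range and correct for that dilution, so that all readings are comparable.

6. Accept the preparation if observed and expected rates agree within pipetting and assay uncertainty. Record both values so that the next technician can spot drift.

7. If they disagree, check the volumes and remake the mixture. If the gap persists, check for losses on the filter and for enzymes assisting or degrading one another, since the cells had no opportunity to grow together.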